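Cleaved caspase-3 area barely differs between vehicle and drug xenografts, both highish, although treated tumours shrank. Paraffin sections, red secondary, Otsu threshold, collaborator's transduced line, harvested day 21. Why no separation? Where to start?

My first suspicion is background, since cleaved caspase-3 is usually sparse in viable vehicle tumour. Start with a no-primary control and an adjacent H&E.

- Necrosis and red cells fluoresce strongly, so mask them out. Switch to far-red or DAB if background persists.
- Otsu splits background when positives are rare. Fix one threshold from controls and count positive cells per viable area.
- The line may carry a red reporter. mKate2 can survive paraffin processing and would inflate the red area in both groups. Ask for the vector map and compare an unstained section with reporter-negative tumour. If it glows, stain fresh sections with DAB or Alexa Fluor 647, checking the latter for bleed-through.

If clean staining still shows no difference, day 21 may have missed the apoptosis, or the drug acts another way. Stain for Ki-67 now, and harvest 24 to 72 hours after dosing starts next time.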